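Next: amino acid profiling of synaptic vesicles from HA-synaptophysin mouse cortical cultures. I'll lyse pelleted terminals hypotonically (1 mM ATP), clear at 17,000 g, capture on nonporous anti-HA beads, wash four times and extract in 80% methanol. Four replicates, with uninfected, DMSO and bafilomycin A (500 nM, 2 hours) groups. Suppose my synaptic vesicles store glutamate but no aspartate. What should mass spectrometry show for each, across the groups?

Vesicles retain glutamate using the V-ATPase proton gradient, which ATP supports during lysis and bafilomycin collapses. Could other acidic organelles mimic this? Lysosomes and endosomes share the pump, but they would have to rival the vesicles' glutamate content. Clearing, anti-HA capture and four washes leave little of them, while glutamatergic vesicles are abundant and hold roughly 100 mM transmitter. Nonspecific carryover also appears in the uninfected control, so this should not change the pattern.

Glutamate should be strongly enriched in DMSO samples over uninfected samples and fall substantially towards background with bafilomycin. Aspartate should sit near the uninfected background in all three groups, with no specific enrichment or bafilomycin-sensitive pool.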